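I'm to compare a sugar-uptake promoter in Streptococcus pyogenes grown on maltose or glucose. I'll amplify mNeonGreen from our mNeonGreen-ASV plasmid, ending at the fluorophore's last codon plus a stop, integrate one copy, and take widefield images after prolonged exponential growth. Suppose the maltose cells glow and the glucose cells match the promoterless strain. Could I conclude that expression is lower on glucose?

I'd be reading darkness from a construct descended from a destabilized reporter. Degradation tags can cost far more brightness than their decay rates suggest, so that expressing cells look silent. That requires the tag to be on the protein, though, and my amplicon stops short of it.

In S. pyogenes, ASV leaves single-copy mNeonGreen nearly invisible by widefield, for unknown reasons. For imaging shutdown I'd want LDD, which stays visible and loses about half its signal within three hours of a translation block. Here I'm comparing steady growth with an untagged protein. I'll use matched exposures, subtract background, and read the dark cells as lower expression.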